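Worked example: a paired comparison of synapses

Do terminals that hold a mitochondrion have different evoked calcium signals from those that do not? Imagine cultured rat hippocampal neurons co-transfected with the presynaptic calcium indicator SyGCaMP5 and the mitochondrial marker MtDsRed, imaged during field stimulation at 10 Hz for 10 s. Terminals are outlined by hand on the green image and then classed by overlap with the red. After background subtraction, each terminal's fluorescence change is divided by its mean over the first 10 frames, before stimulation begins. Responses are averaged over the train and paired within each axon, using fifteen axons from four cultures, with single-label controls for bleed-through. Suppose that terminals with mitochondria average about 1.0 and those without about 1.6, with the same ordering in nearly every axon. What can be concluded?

Let's imagine that this difference turned out to be false despite clean bleed-through controls, and work backwards. The step those controls cannot see is division by baseline. Terminals with mitochondria may be larger and brighter, so could we simply be dividing by a bigger number? If they hold more indicator, both the baseline and the evoked change grow in proportion, and the factor cancels. Brightness alone therefore does not produce our result.

To be fooled, we need extra baseline fluorescence that brings no extra response, such as leftover background or indicator trapped in an unresponsive compartment. To turn 1.6 into 1.0, it would have to add 60% to the true baseline, selectively at mitochondrial terminals, in nearly every axon. We have subtracted background and checked the red marker's contribution to the green channel. Any remaining background should also dilute the small, dim terminals most, which works against our result if those are the ones without mitochondria.

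Higher resting calcium could also raise the denominator. Even if both groups reached the same fluorescence per molecule during the train, we would need a baseline about 30% higher, since 2.6 divided by 2.0 is 1.3. At rest, GCaMP5G sits near the foot of its binding curve, where fluorescence changes little with calcium, so this would take a substantial standing difference between neighbours on one axon. That is possible, but nothing here suggests it, and it is less likely than a difference in the evoked rise.

We can conclude that terminals holding a mitochondrion have smaller evoked calcium signals during this train, by about 38% in ΔF/F, than others on the same axon. That fits local mitochondrial calcium uptake, although showing causation would require a manipulation such as blocking the uniporter. Because the indicator is nonlinear, we should report the percentage as a difference in signal, without converting it directly to concentration.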